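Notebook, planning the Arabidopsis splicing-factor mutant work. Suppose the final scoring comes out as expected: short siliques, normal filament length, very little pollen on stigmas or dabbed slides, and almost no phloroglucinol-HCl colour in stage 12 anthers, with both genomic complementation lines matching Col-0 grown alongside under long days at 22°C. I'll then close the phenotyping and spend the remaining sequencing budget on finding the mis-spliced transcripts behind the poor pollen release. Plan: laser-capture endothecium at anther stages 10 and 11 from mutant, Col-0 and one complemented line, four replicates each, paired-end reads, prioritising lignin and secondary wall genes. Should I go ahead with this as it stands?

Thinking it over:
Before I spend the last of the budget, how much do these observations establish? Two complemented lines matching Col-0 under the same conditions make a background mutation or growth stress unlikely. Normal filaments argue against pollen simply failing to reach the stigma, and the dabbed slides agree. So the defect belongs to this gene and very probably lies in the anther.

The step I haven't earned is from missing phloroglucinol colour to an endothecium that fails to lignify. The stain reports lignin, and I would get equally pale anthers if the endothecium had never formed properly, or if the lobes had arrested or collapsed earlier. Those anthers would also shed little pollen and give short siliques, and complementation would rescue all of it. A splicing factor could easily affect early wall layer specification. Nothing in my scoring actually shows that the cells I intend to capture are there.

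Nor have I shown that there is pollen waiting to be released. An empty slide looks the same whether good grains are trapped inside or few were made. Tapetal failure alone often leaves endothecial thickening intact, so the staining counts somewhat against that, but it fits a broader developmental arrest. In that case stages 10 and 11 would be too late, and wall transcripts would be low as a downstream consequence, appearing to confirm my idea. Four replicates and paired-end reads are reasonable for large splicing changes, but cannot compensate for sampling the wrong tissue.

I'll hold the sequencing and first cut toluidine blue sections of mutant and Col-0 anthers from about stage 5 to 13, which should take a week or two. A specific thickening defect remains plausible, but I'm not sure enough to stake everything on it. If the endothecium is present but lacks its bands, around locules holding normal pollen, the capture goes ahead unchanged. Otherwise, I'll aim it at the stage and layer that first look abnormal.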